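Cold dissociation is meant to free cells from tissue for RNA sequencing while preserving their native expression. Yet even on ice, cells can transcribe heat shock genes and a cold-specific set. Labelling the RNA made during digestion exposes these additions. The general difficulty is that cells still sense a procedure designed to be mild, and their response enters the data as normal biology.

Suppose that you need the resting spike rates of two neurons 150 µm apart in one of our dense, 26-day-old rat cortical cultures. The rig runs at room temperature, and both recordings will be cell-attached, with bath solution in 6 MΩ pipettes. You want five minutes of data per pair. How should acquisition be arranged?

Leaving the membrane intact offers the same false comfort as ice, since the cell still feels outflow and indentation. Extra spikes, like the extra transcripts, would be taken as native, and resting rates would read high.

Approach and sealing trigger a calcium wave that keeps responding neighbours unusually excitable for minutes, despite bath solution in the pipette and unchanged input resistance. Induced spikes can't be labelled and removed as RNA can, so let the response pass.

1. Approach with just enough pressure to keep each tip clean, then release it and seal.
2. Wait 10 minutes from the later seal, with five as the minimum, and keep this constant between pairs.
3. Begin the wait again after any further approach, successful or not.
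4. Record your five minutes, checking that the rate is steady from minute to minute.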